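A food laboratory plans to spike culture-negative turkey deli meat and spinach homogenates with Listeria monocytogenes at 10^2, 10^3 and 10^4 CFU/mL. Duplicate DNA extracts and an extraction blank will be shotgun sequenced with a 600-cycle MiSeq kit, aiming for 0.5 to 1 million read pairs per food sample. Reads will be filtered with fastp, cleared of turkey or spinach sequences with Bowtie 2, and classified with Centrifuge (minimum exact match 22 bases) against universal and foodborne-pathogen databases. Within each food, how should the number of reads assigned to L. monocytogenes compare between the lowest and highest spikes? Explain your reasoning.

I'd expect true Listeria reads to scale a hundredfold, but how many are there? At about 3 fg per genome, 1 mL supplies 0.3 to 30 pg. Against roughly 0.1 to 1 µg of food DNA, that gives about zero to three pairs at the lowest spike and 15 to 300 at the highest. Just ten false assignments would therefore distort the ratio badly.

Could 22-base matches supply those? Six million target positions, counting both strands, against 4^22 possibilities give roughly two chance hits per 10,000 long read pairs. Host removal helps greatly, but 50,000 remaining pairs could still yield about ten, and conserved genes from food bacteria add more. A universal database lets many of those reads find better matches, whereas a pathogen database often cannot.

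So I expect more assigned reads at 10^4 than at 10^2 CFU/mL in each food, but substantially less than a hundredfold more, because the lowest count will be largely background. The series could be nearly flat with the pathogen database, particularly in flora-rich spinach. An extraction blank cannot measure this floor, so I'd add unspiked samples of each food and confirm assigned reads by full-length alignment.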